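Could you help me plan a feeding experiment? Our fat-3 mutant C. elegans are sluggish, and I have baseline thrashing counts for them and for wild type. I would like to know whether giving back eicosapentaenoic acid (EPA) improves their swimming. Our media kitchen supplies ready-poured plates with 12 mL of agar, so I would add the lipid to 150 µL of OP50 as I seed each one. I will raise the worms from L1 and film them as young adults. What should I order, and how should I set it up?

Order high-purity EPA methyl ester. When lipid goes into the food just before seeding, a free fatty acid can leave a deficiency uncorrected where its ester would help, presumably because the ester enters more easily. You could end up deciding that EPA has nothing to do with swimming when too little reached the animals. I would also pass over the sodium salt, which is equivalent to the acid once buffered. Salts are well established for casting into agar with detergent, but your plates are already poured.

First, make a 100 mM stock in ethanol, about 31.6 mg/mL, and freeze it under nitrogen or argon.

Next, aim for 50 µM across the whole plate. The volume you need is 50 µM × 12 mL ÷ 100 mM, or 6 µL. Basing it on your 150 µL of culture would leave you eightyfold short.

On the day, mix 6 µL into each portion of OP50 and spread it at once. Seed control plates with bacteria containing 6 µL of ethanol, for both mutant and wild type. Use one batch of plates so that cholesterol stays constant.

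Add a mutant group on 50 µM free EPA as well. I am extrapolating from other fatty acids and a developmental phenotype, and this group will tell you whether form matters for yours.

Then raise your L1s at one temperature, film them at the same adult stage and compare thrashes per minute with the ethanol controls. You may see only partial recovery. Treat 50 µM as a starting point and titrate if the response is weak.

Finally, if nothing changes, wash the worms well and measure their EPA before believing the result. If swimming improves, conclude that EPA or something made from it is responsible, because feeding alone cannot separate the two.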